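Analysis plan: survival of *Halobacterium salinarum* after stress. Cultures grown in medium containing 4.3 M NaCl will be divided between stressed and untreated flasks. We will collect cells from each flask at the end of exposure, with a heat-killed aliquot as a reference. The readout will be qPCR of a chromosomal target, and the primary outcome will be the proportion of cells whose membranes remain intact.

Dead-cell DNA will be blocked with propidium monoazide (PMA). Because brine weakens PMA and the S-layer apparently impedes it, cells will first enter 2 M NaCl, 25 mM KCl and 15% sucrose, which they tolerate, and receive 5 mM EDTA for 10 minutes to form spheroplasts. After PMA treatment and illumination, we will amplify about 580 bp. Killed controls should shift over 10 cycles, whereas omitting EDTA would leave about 6 and a short target about 3. Tolerance is established for only one strain, so we will confirm that live controls barely shift.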